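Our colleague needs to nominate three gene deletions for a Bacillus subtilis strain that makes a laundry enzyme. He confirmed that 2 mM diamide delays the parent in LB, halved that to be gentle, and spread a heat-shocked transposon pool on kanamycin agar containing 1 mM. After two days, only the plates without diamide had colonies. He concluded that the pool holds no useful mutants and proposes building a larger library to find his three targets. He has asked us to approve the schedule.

The new library should wait, because these plates say little about the existing one. Although 1 mM sounds gentle, it may be about five times the useful agar dose. The likely reason is that a broth population consumes diamide and then grows, whereas a dispersed cell cannot outpace the supply diffusing through agar. A larger library would probably give equally blank plates.

He should first spread the current pool on newly poured kanamycin plates containing 0, 50, 100, 200, 300 and 400 µM diamide, keeping his heat shock and inoculum unchanged. After 40 hours at 37 °C, he should take the concentration that leaves well-defined colonies free of satellites. Around 200 µM is plausible, but a twofold drop can let poorly tolerant cells through and a twofold rise can eliminate colonies. Support for that figure is limited to one strain, which makes his own titration essential. If the diamide plates stay blank, he should reduce the dose again, as prolonged incubation favours spontaneous mutants.

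The pilot's yield then sets the number of plates. Antibiotic-only CFU/mL × mL per plate × plate count gives the cells screened, which is a ceiling on distinct insertions. Colonies should be transferred to antibiotic agar without diamide at 16, 24 and 40 hours.

Most picks will prove ordinary, so each needs a liquid test. He should add 10 µL of overnight culture, at consistent density, to 200 µL of LB with 2 mM diamide and record time to OD600 0.5 during a 30-hour run. With three or more parental wells per plate, he can retain clones more than one standard deviation ahead of the parental mean and order them by their ratio to the parental time.

He should nominate targets only after mapping the insertions and testing clean deletions across several doses. Enzyme output must then be measured directly, since diamide tolerance does not establish better production.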